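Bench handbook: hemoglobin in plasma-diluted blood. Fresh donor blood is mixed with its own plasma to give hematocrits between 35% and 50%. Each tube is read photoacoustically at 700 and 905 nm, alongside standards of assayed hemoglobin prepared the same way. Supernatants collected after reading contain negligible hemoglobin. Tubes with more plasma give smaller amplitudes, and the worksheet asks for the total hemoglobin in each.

1. Calibrate directly against the standards, because they match the samples. Lysis in concentrated blood can lower near-infrared amplitude while total hemoglobin stays constant, but these supernatants show that the cells are intact. No lysis correction is needed.
2. Keep geometry fixed and divide amplitudes by fluence and gain, so that tubes are comparable.
3. Solve P = εHb·a + εHbO2·b at both wavelengths, using tabulated extinction coefficients, to account for oxygenation.
4. Read a + b off the standard curve and report total hemoglobin. Here, lower values reflect real dilution.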